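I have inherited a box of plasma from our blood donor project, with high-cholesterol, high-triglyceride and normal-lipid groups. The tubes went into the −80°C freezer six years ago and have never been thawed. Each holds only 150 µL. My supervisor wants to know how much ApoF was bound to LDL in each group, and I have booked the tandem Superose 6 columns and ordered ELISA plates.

The natural first move is to find LDL by cholesterol and assay just those fractions. That would miss most of what I want. Even in unthawed tubes, ApoF comes off LDL over the years and turns up near 96 kDa. The 470 kDa HDL complex seems to keep its share, so **I need the LDL peak plus the 96 kDa peak**, leaving out the 470 kDa peak.

I will measure lipids first, since filtering can remove half the triglyceride, and pool similar donors, counting each pool as one replicate. After 0.45 µm filtration, I will inject 400 µL and assay every 1 mL fraction from ahead of LDL to beyond albumin. Size standards will place 96 kDa, and the valleys will set my boundaries. Then I will add concentration times volume across my two peaks and divide by 0.4 mL.

The high-triglyceride pools may still show nothing. This reconstruction rests on little evidence, so I will stick to group comparisons and check that a fresh draw has no 96 kDa peak.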